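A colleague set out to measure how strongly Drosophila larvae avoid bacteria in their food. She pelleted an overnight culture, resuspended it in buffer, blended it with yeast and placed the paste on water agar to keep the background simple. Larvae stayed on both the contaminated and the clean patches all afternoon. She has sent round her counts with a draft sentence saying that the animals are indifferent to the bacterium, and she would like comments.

The sentence goes beyond what water agar can show. Even Ecc15, an Erwinia strain that larvae quickly abandon on nutrient plates, fails to drive them off on that surface. Bacteria from an overnight culture seem to need fresh nutrients from beneath the patch before they become repellent, even when they are surrounded by yeast.

The main revision is to repeat the test on LB agar, leaving each 100 µL patch there for 30 minutes at room temperature before adding larvae. A suitable starting mixture is 100 µL of suspension at OD600 200 per 0.5 g of yeast. She should run the same paste on her original substrate in parallel and count departures in darkness for at least 2.5 hours.

Her wish for a simple background is best met with controls. Larvae should remain on clean yeast, heat-killed bacteria and equally dense harmless E. coli on LB, while leaving live Ecc15. Some species cause no rapid escape even on LB, so if hers still does nothing, she should try longer observations and restrict her claim to the conditions tested.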